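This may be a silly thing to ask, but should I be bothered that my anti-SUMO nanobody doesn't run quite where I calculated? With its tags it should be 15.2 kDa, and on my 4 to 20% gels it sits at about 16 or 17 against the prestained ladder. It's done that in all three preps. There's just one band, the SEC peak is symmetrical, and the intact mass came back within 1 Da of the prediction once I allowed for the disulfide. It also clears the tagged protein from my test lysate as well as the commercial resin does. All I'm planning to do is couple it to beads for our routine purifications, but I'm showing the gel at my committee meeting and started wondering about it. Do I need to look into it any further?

No, you don't need to look into it further. A 15.2 kDa protein running at 16 or 17 is well within the normal error of SDS-PAGE. Prestained markers give only approximate sizes, and tags often slow small proteins slightly.

Your other results are much stronger evidence:

- The intact mass confirms the expected full-length protein with its disulfide formed.
- The single band and symmetrical SEC peak indicate a clean, homogeneous prep.
- Matching the commercial resin shows that it's folded and active.

For the committee, label the band "15.2 kDa predicted, confirmed by intact mass" and put the lysate depletion result beside it. That should answer the question before anyone asks. Go ahead and couple it to your beads.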